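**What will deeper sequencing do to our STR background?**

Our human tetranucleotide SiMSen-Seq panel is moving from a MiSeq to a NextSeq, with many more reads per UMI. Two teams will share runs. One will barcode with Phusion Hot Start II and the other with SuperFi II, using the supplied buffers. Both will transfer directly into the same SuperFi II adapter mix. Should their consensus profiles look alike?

**Best answer**

Expect the libraries barcoded with SuperFi II to average about twice the n−1 stutter. Those shortened molecules form by slippage during PCR, before they reach either sequencer, and sharing proofreading and a binding domain doesn't make two products slip equally. Consensus reduces stutter about threefold but leaves the ratio on average, so don't rely on extra depth to close it.

Have both teams barcode with the full Phusion setup, buffer included. Put a shared single-source control on the first run, and measure its STR yield and its raw and consensus stutter.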